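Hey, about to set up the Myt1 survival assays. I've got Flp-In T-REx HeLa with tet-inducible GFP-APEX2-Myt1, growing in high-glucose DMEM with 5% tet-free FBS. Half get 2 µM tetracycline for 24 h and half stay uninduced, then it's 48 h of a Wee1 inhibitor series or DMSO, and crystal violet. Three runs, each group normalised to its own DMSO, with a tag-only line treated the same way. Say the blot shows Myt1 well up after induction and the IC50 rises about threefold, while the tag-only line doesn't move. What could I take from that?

You could take it that raising Myt1 is sufficient to make these HeLa cells about threefold less sensitive to the Wee1 inhibitor in a 48 h assay, provided the shift shows up across your three runs.

The comparison is a good one. Induced and uninduced cells come from the same line, so clonal differences can't explain it, and the blot confirms that induction worked. The tag-only line gets the same tetracycline and makes GFP-APEX2 without shifting, which argues against either the antibiotic or the tag being responsible. Your 2 µM is about 1 µg/ml, an ordinary induction dose.

The result also makes biological sense. Wee1 and Myt1 both put inhibitory phosphates on Cdk1, so extra Myt1 should help hold Cdk1 in check as Wee1 activity falls. You would then need more drug to force cells into a premature, damaging mitosis.

The one thing I'd wonder about is whether Myt1 slows growth enough to make the cells look resistant, since crystal violet reflects both division and death. Normalising each group to its own DMSO takes care of a difference in starting cell number, and a mild slowdown would be unlikely to move the IC50 threefold. That would take something closer to an arrest, which over three days would leave the induced DMSO wells conspicuously sparse. You'll have those raw readings anyway, and nothing you've described suggests it.

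Fit each run separately, calculate the induced-to-uninduced IC50 ratio within each, and report the geometric mean with its spread, alongside the tag-only ratios and the blot. I'd word it as "Induction of Myt1 increased the Wee1 inhibitor IC50 approximately threefold, whereas induction of the tag alone had no effect," and offer compensation for lost Wee1 activity as the likely mechanism. Go ahead and set it up as planned.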